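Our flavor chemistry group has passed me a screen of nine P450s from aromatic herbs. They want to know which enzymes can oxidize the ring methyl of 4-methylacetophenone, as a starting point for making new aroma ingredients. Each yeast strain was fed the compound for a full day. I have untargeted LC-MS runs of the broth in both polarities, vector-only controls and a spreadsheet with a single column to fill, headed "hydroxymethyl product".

Filling in that column and sending it back could label a productive enzyme as dead. The hydroxymethyl compound is a primary alcohol, and it has had all day to become aldehyde and then acid. Reductases can recover the aldehyde, but whatever reaches the acid effectively stays there.

I need three columns, at parent +15.995, +13.979 and +29.974 Da. Starting from a neutral mass of 134.073, that means 150.068, 148.052 and 164.047. I will look for the acid in negative mode at m/z 163.040. I have no basis for saying which product wins with this substrate, so alcohol and acid get equal attention. Each hit has to beat the vector controls and agree with a purchased standard.

Strains with nothing in any column will go on to microsomes before I cross them off, even if they turn over some easier compound. I would ask for cultures if I had been handed blank microsome results, too.

If I find only acid, I will credit the enzyme with probably starting the oxidation. Since the group may want the alcohol itself, I will then try harvesting at 1, 3 and 6 hours.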